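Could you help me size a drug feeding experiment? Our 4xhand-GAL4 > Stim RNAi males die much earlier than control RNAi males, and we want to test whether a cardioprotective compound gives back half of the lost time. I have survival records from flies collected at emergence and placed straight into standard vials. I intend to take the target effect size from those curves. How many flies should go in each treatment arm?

Remeasure the baseline before calculating power. This knockdown also damages wings, probably through hand expression in the wing hearts, inflating the apparent cardiac deficit roughly 2.5-fold. Even complete cardiac rescue could therefore miss your target.

Remove both wings from all knockdown and control flies on eclosion day, with matched anesthesia. Subtract the knockdown median lifespan from the control median, and check that gap against tinC-GAL4, which leaves wings intact. Size the experiment for half the wingless gap, using those cohorts' variability, and clip both the drug and vehicle arms.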